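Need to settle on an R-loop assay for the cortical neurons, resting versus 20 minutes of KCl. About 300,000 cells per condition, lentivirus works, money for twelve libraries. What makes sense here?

I'd use MapR, which targets MNase to hybrids through purified inactive RNase H1. It suits 300,000 cells, too few for standard DRIP-seq, and avoids lentiviral expression of inactive RNase H1, which could stabilise hybrids and blur your response.

1. Pilot on spare neurons, quieting overnight with TTX and AP5 and confirming Fos pre-mRNA induction with 55 mM KCl.
2. Use three independent cultures in both conditions, splitting each sample between MapR and MNase alone. That makes twelve libraries and controls for KCl opening chromatin.
3. Process immediately, add equal spike-in DNA, and aim for 20 million read pairs each.
4. Check RNase H sensitivity at Fos and Npas4 by qPCR.

If you can't obtain the fusion protein, use S9.6 CUT&Tag with RNase H-treated controls.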